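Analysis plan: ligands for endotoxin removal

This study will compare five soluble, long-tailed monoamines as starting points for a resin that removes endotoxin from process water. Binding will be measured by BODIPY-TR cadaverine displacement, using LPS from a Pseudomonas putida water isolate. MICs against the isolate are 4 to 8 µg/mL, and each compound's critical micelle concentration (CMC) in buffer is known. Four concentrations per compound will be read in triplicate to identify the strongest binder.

With surfactant-like compounds, fluorescence does not always increase with displacement. It can crest near the MIC and then decrease, probably because mixed compound–LPS micelles concentrate and quench liberated probe. Dosing toward a plateau could thus invert the ranking. The CMC will not serve as a ceiling, because losses can begin at around half that value.

**Range.** Provisional doses will be 0.125, 0.25, 0.5 and 1 × MIC. Since this guidance has a small evidence base in E. coli LPS, two ligands will first be titrated to 4 × MIC with our preparation. An early crest will move the range down, while weak, rising responses will prompt twofold extensions. LPS, probe, buffer and timing will remain fixed.

**Endpoint.** Sample fluorescence F will be expressed as 100 × (F − F0)/(Fref − F0). F0 and Fref denote LPS plus probe without and with 60 µg/mL colistin.

**Exclusions.** Decreases larger than replicate error will be reported but not fitted, even if wells are clear and LPS-free controls are normal. No crest will be interpreted as saturation.

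**Comparison.** Ligands will be ranked at equal molar concentrations on their ascending segments.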